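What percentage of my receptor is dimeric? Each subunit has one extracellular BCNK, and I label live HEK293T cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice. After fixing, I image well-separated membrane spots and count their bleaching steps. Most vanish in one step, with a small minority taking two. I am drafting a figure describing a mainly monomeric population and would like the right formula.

You first need f, the fraction of subunits carrying dye. Assuming independent labeling, a purely dimeric receptor gives two steps in only f / (2 − f) of visible spots. Your conditions may give f around 0.2, making that just one spot in nine.

Solution rate constants won't supply f, because labeling on cells slows drastically after the first couple of minutes. Longer, warmer or stronger staining is unlikely to finish the job, and higher doses can be toxic. Labs disagree about typical yields, so determine your own.

Stain a cytoplasmic eGFP fusion identically and take photon-counting confocal images of 15-40 cells. Find each fluorophore's counts per second per molecule by fluorescence correlation spectroscopy at matching settings, pre-reacting the dye for 30 minutes with 500-fold excess BCNK. Within one membrane mask, divide mean counts by dwell time and that brightness to get N. Then f = 0.8 × N(dye) / N(eGFP), where 0.8 allows for dark eGFP.

For a monomer-dimer mixture with two-step spot fraction q, the fraction of complexes that are dimers is q / [f − q(1 − f)].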